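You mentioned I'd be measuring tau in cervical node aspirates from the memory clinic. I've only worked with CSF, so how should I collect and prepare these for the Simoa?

I'd rinse the needle into a fixed volume of buffer, spin out the cells promptly, and freeze the supernatant. I don't have our earlier conversation, and node protocols are much less standardized than CSF ones, so check this starting point against your study protocol, including whether it specifies total or phosphorylated tau.

Have an experienced operator sample under ultrasound, typically making two passes into the same node with fresh 23 to 25 gauge needles. Rinse each into its own 1 mL of cold PBS in low-binding polypropylene, with no fixative. If sampling without suction, default to the first rinse of the second pass, even if it's reddish, as it tends to give higher, more consistent protein recovery. That may not hold for tau in your patients, so compare both passes in the first few. Keep the supernatants separate, since pooling dilutes the richer one. Record node level, pass order and visible blood, and collect EDTA plasma at the same visit to judge the blood contribution, allowing for the rinse's roughly hundredfold dilution.

Keep the rinses on ice and, ideally within an hour, spin at 400 g for five minutes at 4°C. Transfer the supernatant and clear it at 2,000 g for ten minutes, then store single-use aliquots of about 250 µL at −80°C. Never freeze before spinning, because lysed cells will contaminate the fluid. Pool the 400 g pellets for cytology or flow cytometry to confirm that you hit the node.

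On assay day, thaw, mix and spin at 10,000 g for five minutes. Don't carry over your CSF dilution, as the rinse has already diluted a tiny sample. Pilot a few at the kit's plasma dilution and two further twofold steps, aiming for dilution-corrected agreement and spike recovery within 80 to 120%, and duplicate CVs below 20%. Include a needle rinse blank and a pooled control. If signal is too low, collect into 0.5 mL, and if spike recovery is poor, dilute further in kit diluent.

The main difference from CSF is that you don't know how much fluid you collected, so pg/mL partly reflects sampling yield. Set aside some supernatant for total protein and hemoglobin before adding any protein-containing diluent, and report tau both raw and relative to total protein.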